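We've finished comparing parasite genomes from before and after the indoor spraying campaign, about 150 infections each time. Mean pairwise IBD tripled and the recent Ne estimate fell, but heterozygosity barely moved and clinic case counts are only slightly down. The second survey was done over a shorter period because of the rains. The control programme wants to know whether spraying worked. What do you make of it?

I'd tell the programme that the results fit reduced transmission but don't yet show that spraying worked. A shorter survey catches more infections from the same transmission chains, which alone can raise IBD and lower Ne, and those two aren't independent evidence. Heterozygosity responds slowly, so its stability says little.

1. Trim the first survey to the same duration, villages and, if possible, season. If its IBD rises similarly, sampling could explain the result.
2. Compare again with one infection per household and clonal cluster, bootstrapping over infections, to exclude a local outbreak. If you used IBDNe, remaining siblings may add a false dip around 20 generations ago. That doesn't always happen, so check by pruning them from both surveys, remembering that overpruning inflates Ne.
3. Check whether polyclonal infections and test positivity fell, since case counts also reflect attendance and testing.

If the rise survives and those indicators fell, transmission probably dropped. Crediting spraying takes a comparison, ideally with unsprayed villages.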